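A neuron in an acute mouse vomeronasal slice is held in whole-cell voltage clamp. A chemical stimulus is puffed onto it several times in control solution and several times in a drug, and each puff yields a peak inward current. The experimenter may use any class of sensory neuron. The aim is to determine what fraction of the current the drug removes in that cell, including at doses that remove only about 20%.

The design follows from what makes up each peak.

1. Let the true control amplitude be A and the blocked fraction be b. The drug leaves A(1 − b), so we estimate b as 1 − I(drug)/I(control). Using each cell's own control cancels differences in amplitude between cells.

2. Each peak carries recording noise σ and proportional biological variation c. If these are independent, the trial-to-trial coefficient of variation is CV = √(c² + (σ/A)²).

3. Averaging n pulses gives each mean a relative error of CV/√n. The ratio contains two means, so a small block has a standard error of roughly CV × √(2/n).

4. Resolving 20% requires an error below about 0.07, which means n > 2(CV/0.07)².

5. The stimulus sets A, and this matters most. Urine at 1:100 activates many neurons but gives only about 3 pA at −70 mV. If σ is 1 pA and c is 0.1, about 50 pulses per condition are required. Holding at −100 mV still leaves a small current.

6. With 10 nM 17β-estradiol 3,17-disulfate (E1050), responsive neurons give roughly 500 pA. A 20% block becomes 100 pA, σ/A becomes negligible, and the same assumptions require just five pulses.

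It therefore pays to screen for E1050 responders, although they make up about a tenth of cells at best and sometimes under one percent. Dilute the DMSO stock on the day, match vehicle, and search the apical layer with focal 5 s pulses at −70 mV. Establish recovery time, rundown and CV in vehicle, apply the drug, and confirm washout.

The large amplitude is unexplained and rests on few recordings from InsP3 receptor mutant mice, so verify it with your own animals and internal solution. This route does not serve basal V2R neurons, and any IC50 remains apparent until direct channel block is tested separately.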